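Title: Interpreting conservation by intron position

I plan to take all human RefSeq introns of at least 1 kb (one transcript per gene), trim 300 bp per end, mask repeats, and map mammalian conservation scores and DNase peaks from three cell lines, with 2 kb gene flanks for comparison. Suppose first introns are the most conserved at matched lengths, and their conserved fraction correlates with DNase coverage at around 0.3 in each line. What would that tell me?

Trimming removes splice sites and most nearby splicing signals, masking removes repeats, and length matching stops the larger size of first introns from explaining the result. The remaining excess conservation points to purifying selection on their interior sequence.

Could that sequence belong to overlapping genes? Some first introns contain another gene's exons or promoter, which can be both conserved and accessible. To create a genome-wide pattern, though, those overlaps would have to supply much of the conserved sequence across thousands of first introns. They affect a minority, usually cover a small share of the intron, and occur in later introns too. They might shift the numbers somewhat, but are unlikely to produce both trends.

A correlation of 0.3 is modest, corresponding to roughly 9% of the variance, which is reasonable when each cell line uses only some regulatory elements.

Your result would support first introns being enriched for conserved regulatory DNA, such as enhancers and promoter-proximal elements, with regulation accounting for part of their greater conservation.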